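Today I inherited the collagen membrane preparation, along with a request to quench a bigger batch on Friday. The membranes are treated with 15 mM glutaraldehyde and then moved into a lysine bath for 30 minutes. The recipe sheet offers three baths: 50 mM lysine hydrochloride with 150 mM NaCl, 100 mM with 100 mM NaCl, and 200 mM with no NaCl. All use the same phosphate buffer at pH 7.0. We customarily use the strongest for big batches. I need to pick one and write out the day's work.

My inclination is to use the strongest bath, since more membranes will carry over more aldehyde. Is there a reason to hold back?

There would be if I were simply adding more lysine hydrochloride to a fixed buffer. Chloride would then climb along with the amine, and the extra salt could slow the reaction enough to cancel the benefit. I would need early time courses and a salt control to choose a dose.

But these recipes trade NaCl for lysine hydrochloride mole for mole. The sums are 50 + 150, 100 + 100 and 200 + 0, so each bath contains 200 mM chloride and has about the same ionic strength. Choosing the weakest would give me less amine with just as much salt. I'll use the customary 200 mM bath.

Here is the order for Friday.

1. I'll make fresh quench according to the sheet and verify pH 7.0 at the working temperature.
2. I'll scale the bath volume with the number of membranes, so that each gets its normal supply of lysine.
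3. I'll cross-link for the established time, drain the membranes and transfer them promptly. Some cross-linking continues during any quench, so my handling times need to be consistent.
4. I'll rock them for 30 minutes, keeping them apart so that lysine can enter both faces, and check that the pH stays put.
5. I'll give them the full set of buffer washes, since I can't assume that the bath captures every aldehyde.
6. I'll compare stiffness after washing and again the next day to see that it has settled. If any membranes are going onto cells, I'll test those for leftover aldehyde as well.

That is the normal procedure at a larger volume, and I have no reason to delay it for a new concentration series.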